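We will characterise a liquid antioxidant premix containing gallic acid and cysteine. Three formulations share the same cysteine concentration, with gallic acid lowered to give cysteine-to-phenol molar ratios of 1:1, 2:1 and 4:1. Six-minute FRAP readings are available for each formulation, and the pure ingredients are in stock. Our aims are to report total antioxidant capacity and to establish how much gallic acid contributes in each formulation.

Untreated FRAP values will serve neither aim. Although cysteine responds weakly alone, we expect it to roughly double the reading at 2:1, with the greatest relative bias likely in the formulation poorest in phenol. We will not apply a recycling correction, since one or two electrons per thiol usually explain too little.

Ingredients will be assayed separately and together at identical final concentrations. We will report 100 × (mixture − sum)/sum as percentage assay bias. Expected factors rest on few compounds, so our own measurements will take precedence.

The phenolic contribution will come from FRAP after pretreatment with mercury(II) acetate at 2.5 moles per mole of cysteine. Higher doses risk turbidity, and doses below one equivalent leave active thiol. Acceptance requires clear solutions, an unaffected blank, and masked standard mixtures within 10% of gallic acid alone. Mercury will be handled as highly toxic and sent for hazardous disposal.

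Total capacity will come from CUPRAC, subject to the same additivity check. Each tube will receive 1 mL of 10 mM copper(II) chloride, 1 mL of 7.5 mM neocuproine in ethanol, 1 mL of 1 M ammonium acetate and 2 mL of diluted premix. Absorbance at 450 nm will be recorded 30 minutes later.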